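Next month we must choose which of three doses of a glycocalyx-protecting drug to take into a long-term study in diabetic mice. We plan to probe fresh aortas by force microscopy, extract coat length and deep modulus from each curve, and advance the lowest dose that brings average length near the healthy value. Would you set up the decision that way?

I would check for patchiness first. Depleted aortic sites give short, stiff fits, so a dose that leaves long coat in scattered islands could tie with one that keeps a shorter coat everywhere. Plot length against deep modulus, both logged. If there are two clusters, verify on paired tissue that hyaluronidase fills the short, stiff one while leaving their locations similar. Then try assigning each curve to a cluster, scoring coverage by itself and measuring length only where coat remains. In that case, advance the lowest dose that brings both measures near healthy values.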